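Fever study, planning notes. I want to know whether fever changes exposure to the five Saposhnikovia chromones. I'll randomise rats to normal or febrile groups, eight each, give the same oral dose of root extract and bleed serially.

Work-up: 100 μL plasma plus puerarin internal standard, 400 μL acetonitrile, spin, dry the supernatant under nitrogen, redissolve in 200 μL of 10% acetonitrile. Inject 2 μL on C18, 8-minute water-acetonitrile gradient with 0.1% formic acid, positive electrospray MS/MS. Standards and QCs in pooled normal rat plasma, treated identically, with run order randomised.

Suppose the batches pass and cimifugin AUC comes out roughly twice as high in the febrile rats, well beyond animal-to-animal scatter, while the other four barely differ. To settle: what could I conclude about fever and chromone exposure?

The detector responds to ions at each compound's transition and retention time, so co-eluting plasma components could alter the signal. Fever changes plasma composition, which QCs in normal plasma would not reveal. If exposure were really unchanged, however, an effect on puerarin would shift all five chromones together. An artefact would instead need to double cimifugin's response selectively, across animals and most of the curve. With only about 1 μL of plasma equivalent injected onto a gradient, and four related analytes unaffected, that is unlikely. Spiking blank febrile plasma would check it directly.

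Cimifugin's glucoside or a glucuronide could also fragment in the source and mimic cimifugin. These more polar conjugates normally elute earlier on C18, though, and the measured glucoside has barely changed.

The reasonable conclusion is that fever, as induced in this model, roughly doubles total plasma cimifugin exposure after this extract, with little detectable change in the other four chromones. The AUCs alone cannot distinguish greater absorption, greater formation from the glucoside or slower elimination.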